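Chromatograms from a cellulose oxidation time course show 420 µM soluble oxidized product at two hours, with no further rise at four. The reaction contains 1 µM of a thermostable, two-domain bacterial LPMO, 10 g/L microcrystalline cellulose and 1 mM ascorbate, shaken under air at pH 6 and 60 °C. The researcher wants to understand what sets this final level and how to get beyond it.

Begin with the two ceilings that enzyme and reductant place on total cleavages. If enzyme at concentration E averages N cleavages before inactivation, it allows N × E. If starting ascorbate is A and side reactions waste W, the reductant allows about A − W, since each cleavage costs about one ascorbate. With ample cellulose and a fraction f of products released, the soluble plateau is:

P ≈ f × min(N × E, A − W).

First, establish that P is a plateau. The matching readings at two and four hours do so.

Second, calculate P/A. A value near one points to spent reductant. Here it is 0.42.

Third, allow for f. A cellulose-binding enzyme can release around nine tenths of its products at this loading, though others release much less. That would mean about 470 µM cleavages, leaving up to 530 µM ascorbate.

Assuming that heat and air destroyed the remainder amounts to guessing W. Usable reductant can outlast the enzyme even at 60 °C. When N × E is the lower ceiling, raising A gains nothing, whereas raising E restarts production. Raising both can give less than raising E alone, because extra ascorbate can reduce N. Peroxide damage is the probable cause, but the evidence is narrow and indirect, so the ceilings must be probed separately.

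Fourth, split the slurry into an unsupplemented control and four treatments at the original doses: copper-loaded enzyme, ascorbate, enzyme with ascorbate, and cellulose with ascorbate. The last checks whether substrate was really ample.

Fifth, incubate for about 20 hours, filter, digest the soluble products with endoglucanase, and determine oxidized dimers and trimers chromatographically.

Sixth, multiply each concentration by its dilution factor and subtract the control.

A gain from enzyme alone, with none from the enzyme-free treatments, identifies inactivation. Continue with 1 µM fresh enzyme only, unless enzyme with ascorbate gained more. Each round draws down the reductant, so retest before the next.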